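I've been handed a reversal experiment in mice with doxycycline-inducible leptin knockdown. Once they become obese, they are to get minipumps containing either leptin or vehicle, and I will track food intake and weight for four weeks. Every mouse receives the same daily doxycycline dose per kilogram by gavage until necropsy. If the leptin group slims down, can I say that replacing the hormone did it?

I'll randomize by starting weight and compare leptin directly with vehicle. Attribution gets murky when recovery follows stopping doxycycline, as in frataxin knockdown mice, which can improve while still severely deficient. Labs' results differ on that, so withdrawal studies call for tissue checks. Here, though, everyone gets the same dose to the end, and only the pump contents differ. I'll run the four weeks as planned and credit a greater fall in intake and weight in the leptin group to hormone replacement.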